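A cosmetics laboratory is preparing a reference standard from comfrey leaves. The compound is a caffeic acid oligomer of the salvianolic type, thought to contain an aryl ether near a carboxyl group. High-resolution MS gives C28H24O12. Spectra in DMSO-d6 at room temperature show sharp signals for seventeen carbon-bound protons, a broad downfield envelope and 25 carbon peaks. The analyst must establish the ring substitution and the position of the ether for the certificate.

Individual aromatic and oxymethine signals of such acids can broaden until they are invisible in DMSO-d6, although the remaining peaks stay sharp.

**1. What does the count of seventeen establish?**

It establishes only a lower limit. Start from the formula and calculate missing H = formula H − observed C–H − exchangeable H. Here, seven hydrogens remain to be divided between exchangeable sites and unseen C–H groups. Declaring them all OH or COOH could turn a trisubstituted ring into a tetrasubstituted one on paper. Integrate against a sharp one-proton signal and inspect the splittings. An aromatic doublet of doublets near 8 and 2 Hz implies a meta partner, visible or not. Room-temperature carbon and HSQC spectra cannot exclude that partner, because their signals can disappear as well.

**2. How should the analyst look for the rest?**

The key step is to add a few microlitres of D2O to the same tube, reacquire and recount. As OH and COOH signals vanish, hidden C–H signals may emerge, and even broad singlets belong in the total. If carbons or correlations are still absent, the analyst should record HSQC and HMBC at about 328 K and read carbon shifts from the cross-peaks. Persistent broadening calls for trying methanol-d4 or acetone-d6 and keeping whichever conditions reveal the most. Support for this procedure comes from very few compounds, so the amount and temperature are starting points to check by overlaying spectra. No fixed number of new peaks should be expected.

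**3. When can the structure go on the certificate?**

Ring substitution is assigned only after the recount and any follow-up spectra. The analyst then joins the units by HMBC, using NOESY where correlations across the ether are lacking. Recovered protons deserve particular attention because they may locate that linkage. The structure is ready when every coupling has a partner and every atom in C28H24O12 is accounted for.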